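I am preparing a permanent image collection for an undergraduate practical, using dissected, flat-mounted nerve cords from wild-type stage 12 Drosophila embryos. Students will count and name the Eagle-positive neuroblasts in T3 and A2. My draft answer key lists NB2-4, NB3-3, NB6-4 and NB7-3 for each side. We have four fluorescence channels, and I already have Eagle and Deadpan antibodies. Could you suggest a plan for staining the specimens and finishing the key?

Use your spare channels for Msh and Engrailed, and write a separate key for each segment. T3 carries five Eagle-positive neuroblasts per side. Your draft would penalise a correct count and reward students for calling the extra cell NB3-3, because it sits where NB3-3 does in A2.

Have the class work in this order.

1. Use Deadpan to separate neuroblasts from their Eagle-positive progeny.
2. Mark the posterior, Engrailed-positive cells as NB6-4 and NB7-3. Explain that the A2 total of four includes NB6-4, which is a glioblast there.
3. Find the Msh-negative cell among those left, and label it NB3-3.
4. Label the Msh-positive cell anterolateral to it NB2-4.
5. In T3 only, label its Msh-positive medial neighbour NB3-4.

Ask for markers beside every name, since NB3-4 is a provisional label that other maps use differently. Stage the specimens carefully, because thoracic counts drop from about stage 13. Finally, it is not well established how regularly all five cells can be seen, so score each image yourself before handing it out.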